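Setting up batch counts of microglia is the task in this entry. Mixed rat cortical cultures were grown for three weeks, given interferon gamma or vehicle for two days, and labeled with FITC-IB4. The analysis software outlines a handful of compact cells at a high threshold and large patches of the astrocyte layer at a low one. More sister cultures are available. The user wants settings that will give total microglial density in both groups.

The likely cause is the stain, and no threshold may work. Ramified microglia can show about as little IB4 signal as the astrocyte layer, leaving only round, activated cells distinct. If two thirds of the microglia are ramified, you could miss up to two thirds of the total. Vehicle cultures usually suffer most, so activation can resemble proliferation.

The remedy is to identify microglia with an antibody that labels both shapes.

1. Process treated and vehicle sisters together. Use 4% paraformaldehyde for 25 minutes, followed by 0.1% Triton X-100 and a two-hour block in 2% donkey serum.
2. Apply rabbit anti-Iba1, initially at 1:800, overnight at 4°C. OX42 against CD11b at 1:50 also works. Titrate until slender processes are visible in vehicle cultures.
3. Incubate for one hour with a matching Cy5 secondary, and counterstain nuclei. To measure the round subset, include FITC-IB4 in calcium-containing buffer.
4. Acquire ten or more random fields from each culture with unchanged settings. Keep the lectin channel off while selecting positions.
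5. Obtain total density by counting all nuclei in antibody-positive cell bodies and dividing by the area sampled.
6. Reserve particle analysis for round cells that are clearly brighter with IB4 than adjacent astrocytes. Match its threshold and size range to manual scores of coded images, and keep both constant.
7. Report total density alongside the round fraction, calculated as round, IB4-bright, antibody-positive cells divided by all antibody-positive cells. Back any activation claim with a marker such as MHC II.

To confirm the diagnosis, mark cells in vehicle images using only lectin, then uncover the antibody channel. Work out the proportion detected for each shape. Sugar competition tests specificity and cannot expose missed cells. The problem is known only from qualitative co-staining, and IB4 may perform better under your conditions, but use it alone for totals only once it matches Iba1.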